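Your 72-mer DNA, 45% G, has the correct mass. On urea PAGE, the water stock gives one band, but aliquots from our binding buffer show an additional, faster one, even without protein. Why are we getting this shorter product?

My best bet is that the faster band is the same 72-mer folded into a G-quadruplex. At 45% G that is quite plausible, especially if the binding buffer contains potassium or sodium. With salt carried into the loading buffer, these structures can survive 7 to 8 M urea, and a compact fold can outrun the unfolded strand.

To check, take the water stock and prepare aliquots with no salt, with KCl, and with LiCl at your buffer's salt concentration. Heat, cool and run them beside the binding buffer sample. A band favored by potassium over lithium points to a quadruplex, though some sequences fold in lithium too. Also desalt some of the affected sample by ethanol precipitation and a 70% ethanol wash, heat it for 5 minutes at 95 °C in at least 90% formamide with EDTA, and load immediately on a gel prerun to about 50 °C. Any leftover salt can let it refold within minutes of cooling. If it returns to one full-length band, nothing was cut, and you can use that preparation routinely. EDTA alone won't help, since it doesn't remove potassium or sodium.

If the band persists, get a mass on the desalted, buffer-exposed sample, since a correct mass for the stock doesn't exclude later cleavage. Nuclease contamination is the next candidate, although it usually gives a smear or ladder that grows with time. Fresh buffer should cure that.

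If it is folding, keep the salt in your binding assays, because that structure may be the one that binds.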